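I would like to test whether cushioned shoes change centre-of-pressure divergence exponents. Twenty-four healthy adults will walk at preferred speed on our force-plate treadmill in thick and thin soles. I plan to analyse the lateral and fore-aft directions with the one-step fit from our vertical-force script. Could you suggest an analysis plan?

Plot a few walkers' divergence curves to their plateaus before choosing any window. Expect the rapid rise to last roughly 0.5–0.75 stride for vertical force, but 1.5–2 strides for lateral centre of pressure and longer fore-aft, subject to your treadmill and processing. Your borrowed window would catch only the beginning. Overlay step, stride and 10–90%-of-maximum fits; the last works, though its reliability need not be better. To capture each whole rise, use it with explicitly stated limits, and report whether the shoe effect also holds over one step.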